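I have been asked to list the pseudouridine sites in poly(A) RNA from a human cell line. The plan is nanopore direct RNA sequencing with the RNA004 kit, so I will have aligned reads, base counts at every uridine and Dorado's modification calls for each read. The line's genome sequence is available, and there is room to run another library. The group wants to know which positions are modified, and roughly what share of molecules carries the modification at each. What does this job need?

On RNA004, a uridine can be fully converted to pseudouridine and still almost never be miscalled as C. Some such sites in synthetic RNA give only a few percent mismatch, yet Dorado detects about nine in ten modified reads or more. If I demanded even 10% mismatch as confirmation, I could lose real sites. I will build the list from Dorado occupancy instead.

1. I will make the extra library from unmodified in vitro transcribed RNA and process it with the same model and thresholds.
2. I will exclude genomic variants and require at least 20 reference-matching reads per site.
3. I will calculate occupancy as the fraction of those reads that Dorado calls modified. Where C calls are common, I will also report occupancy with them counted, since pseudouridine can cause them and it is unsettled which version is more accurate.
4. I will subtract the control's false-positive rate for the 9-mer centred on each site.
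5. I will keep sites whose adjusted occupancy reaches 20%. In lines such as GM12878 and HEK293, the subtraction costs about a fifth of calls.
6. I will reserve high confidence for sites with independent support, such as chemical mapping in the same cell type, because Dorado's accuracy at partial occupancy and across contexts is not established. Chemical maps disagree with each other, so absence from one will not disqualify a site.

Labs get different results on the mismatch signal, so I also need to see how ours behaves. I will tabulate C fraction and Dorado occupancy beside the control at several sites independently known to be highly modified in this line, each with at least 20 reads. If both signals are low, I will test a synthetic standard before trusting negatives. If mismatch is well above background, I will record it as supporting evidence. If mismatch is low where Dorado is high, I will release the list with no mismatch requirement.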